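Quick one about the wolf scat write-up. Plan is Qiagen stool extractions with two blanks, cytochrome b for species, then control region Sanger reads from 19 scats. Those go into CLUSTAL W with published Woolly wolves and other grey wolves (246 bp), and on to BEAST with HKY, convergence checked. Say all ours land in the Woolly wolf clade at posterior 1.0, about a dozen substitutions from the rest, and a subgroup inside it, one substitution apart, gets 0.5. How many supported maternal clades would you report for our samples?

I'd report one supported maternal clade, with all 19 samples belonging to the Woolly wolf lineage.

A posterior of 1.0 backed by about a dozen substitutions in 246 bp is a clear separation, at roughly 5% divergence. Could choosing BEAST over another method have produced it? That would be a concern if the branch rested on one or two sites, or on sequences so divergent that the substitution model determined the result. Here the sequences are closely related and the split should be visible in the alignment itself, so I'd expect maximum likelihood or neighbour joining to recover the same group.

The internal subgroup doesn't count as a second clade. A posterior of 0.5 means it appears in only about half the sampled trees, and a single change in the fast-evolving control region can easily arise more than once. Describe that difference as haplotype variation and collapse the node in the figure. You could write, "All 19 scat sequences fell within the Woolly wolf mitochondrial clade (posterior probability 1.0), with no supported subdivision."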